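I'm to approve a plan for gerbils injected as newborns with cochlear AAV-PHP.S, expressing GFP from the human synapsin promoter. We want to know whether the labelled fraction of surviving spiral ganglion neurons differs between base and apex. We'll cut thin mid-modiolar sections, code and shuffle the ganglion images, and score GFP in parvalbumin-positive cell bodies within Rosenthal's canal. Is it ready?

Scorer bias would be the usual objection, but the images will be coded.

I do pause over a supposedly neuronal label in a mixed tissue, since unrecognised carriers inflate a count whenever they can enter it. In retinal cultures, glia sharing a neuronal stain can swell the apparent area of regrowing axons. Here the extra carriers will be inner hair cells, most of which this vector labels despite its promoter. A specificity claim would call for 220 µm sections perpendicular to the modiolus.

But can a hair cell enter this count? It sits in the organ of Corti, well away from the bony canal holding the ganglion. However bright it is, it adds to neither my numerator nor my denominator. I'll approve the thin sections and compare base with apex as planned.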